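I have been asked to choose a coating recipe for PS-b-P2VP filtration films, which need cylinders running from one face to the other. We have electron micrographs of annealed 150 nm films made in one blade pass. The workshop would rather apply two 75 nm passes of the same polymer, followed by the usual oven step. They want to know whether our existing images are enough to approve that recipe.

My first instinct is to approve it, since polymer and thickness match. But a second blade pass can leave the first coat largely intact. On heating, each coat may form domains before the boundary heals, and those domains slow further mixing. An orientation chosen that early can outlast a long anneal, so our 150 nm images could mislead me.

I will measure thickness after each pass, because roughly additive values suggest that the first coat survives. Then comes the sample I most need, a lone annealed 75 nm coat. If its cylinders stand upright, my working prediction is that both layers will do likewise, line up and fuse. A buried boundary is not a substrate, though, so that needs testing.

I will quench double coats and 150 nm single coats below the glass transition after about 5, 60, 300 and 1200 seconds, then compare cross-sections for orientation and continuity. Lasting differences would suggest kinetic trapping. The evidence for this behavior comes from PS-b-PMMA, so approval must wait for images of our own polymer.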